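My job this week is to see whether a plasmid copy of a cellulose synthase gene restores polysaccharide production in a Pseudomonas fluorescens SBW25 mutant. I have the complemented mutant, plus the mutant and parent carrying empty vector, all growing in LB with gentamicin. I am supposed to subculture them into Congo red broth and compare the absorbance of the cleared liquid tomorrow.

I must stop the gentamicin before the cells meet the dye. It can precipitate Congo red, so even the uncomplemented mutant could appear to bind dye. A blank containing the drug would not reliably cancel this, because cells may affect how much precipitates. The size of the error is unmeasured, though spinning incubated sterile dye broth with and without gentamicin would show whether it occurs here. I will keep the overnights under selection, pellet them, resuspend in antibiotic-free LB, and leave gentamicin out of every assay culture and control.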